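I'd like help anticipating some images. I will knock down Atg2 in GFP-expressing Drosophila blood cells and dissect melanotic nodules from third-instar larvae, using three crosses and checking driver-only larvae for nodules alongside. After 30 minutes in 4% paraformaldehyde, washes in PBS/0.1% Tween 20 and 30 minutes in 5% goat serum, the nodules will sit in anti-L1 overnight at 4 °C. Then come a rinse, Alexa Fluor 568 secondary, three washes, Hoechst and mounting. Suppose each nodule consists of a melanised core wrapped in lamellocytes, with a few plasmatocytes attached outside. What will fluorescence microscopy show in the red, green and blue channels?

Let's imagine we have called a red rim lamellocytes and been wrong, even though all three crosses agreed and the driver-only larvae had no nodules. Those controls tell us about nodule formation but nothing about staining, so we work back to the source of the red light. Could it be stuck secondary or autofluorescence? Fixed, melanising tissue can give some background, but melanin mainly absorbs visible light. Fly blood cells lack mammalian Fc receptors, and we have blocked with serum and washed three times after the secondary. To fool us, background would have to rival an abundant surface antigen and trace large, flat cells while sparing the small round ones. A dim haze or a few specks is much likelier, and a nodule stained without primary would show that level.

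Could we instead miss lamellocytes that are present? Mild Tween treatment may not let antibody through tightly packed layers, and the core will block light from behind it. But L1 is on the cell surface, the lamellocytes wrap the outside, and they have all night to bind antibody. We might underestimate the inner layers, but we should not lose the wrapping.

So in red we expect a rim or sheath of large, flattened L1-positive lamellocytes around a dark core. In green we expect the few small, round plasmatocytes on the outside, largely without red. Whether the sheath is also green depends on the driver: a pan-haemocyte driver should give overlap, whereas Hml-driven GFP often fades as lamellocytes mature. GFP itself should survive this fixation. In blue we expect nuclei in both the sheath and the attached cells, with little signal from the melanised centre. The merge should show a dark centre, matching the brown-black mass in brightfield, inside a red, nucleated capsule dotted with green cells.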